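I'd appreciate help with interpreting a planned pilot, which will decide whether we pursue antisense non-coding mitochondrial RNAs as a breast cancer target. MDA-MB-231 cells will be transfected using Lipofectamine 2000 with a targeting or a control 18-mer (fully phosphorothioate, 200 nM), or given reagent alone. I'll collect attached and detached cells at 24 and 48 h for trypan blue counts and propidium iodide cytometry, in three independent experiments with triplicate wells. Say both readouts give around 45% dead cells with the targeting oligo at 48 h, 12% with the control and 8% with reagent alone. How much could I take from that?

Your comparison would put the targeting oligo 33 percentage points above the control, with the control only four above reagent alone. Collecting detached cells avoids losing much of the dead fraction, and although trypan blue and propidium iodide both report membrane failure, that is a sound endpoint at 48 h.

One possibility is that the targeting oligo simply gets in better. For that to explain the result, the two would have to be similarly toxic but delivered very differently, since the excess death over reagent is 37 points against four. Lipofectamine packaging depends mainly on charge, and these have the same length, backbone and concentration. Unless one forms an unusual structure, such as a G-quadruplex, delivery should be similar, so I wouldn't consider this a likely explanation.

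The more relevant limit is that an individual phosphorothioate sequence can kill through partial matches to other RNAs or through protein binding. Your control shows that the chemistry and delivery are well tolerated, but it can't test effects peculiar to the targeting sequence. Those can be as large as the effect you describe at 200 nM, so they limit what you can say about mechanism. They don't undermine the measured killing or its value as a reason to continue.

You could conclude that this oligo causes substantial, sequence-dependent death in MDA-MB-231 cells, well beyond the general toxicity of transfection. That is a positive pilot and justifies the next stage, though it doesn't yet establish that loss of these RNAs is the cause. I'd next confirm knockdown with a strand-specific assay before much death occurs, and check that one or two non-overlapping oligos kill in proportion to their knockdown. Adding non-malignant breast epithelial cells would then tell you whether there is any cancer selectivity.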